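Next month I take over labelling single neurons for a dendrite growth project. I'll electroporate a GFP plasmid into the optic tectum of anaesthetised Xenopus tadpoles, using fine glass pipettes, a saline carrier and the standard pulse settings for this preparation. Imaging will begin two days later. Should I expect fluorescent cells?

I'll be making holes in cells while surrounding them with an extracellular mixture, which could let in ions that they normally exclude. That is the suggested, unproven reason why saline fails in blind electroporation of mouse cortex, where potassium gluconate internal solution is the default.

But that warning depends on the preparation, and mine is the tadpole, where saline is already known to work. Whatever explains the difference, a failure in mice doesn't overturn an established method here.

I expect isolated green neurons from a share of my attempts. I'll make up the plasmid in saline, apply the standard tadpole pulses, and screen on the second day for well-filled cells to follow.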